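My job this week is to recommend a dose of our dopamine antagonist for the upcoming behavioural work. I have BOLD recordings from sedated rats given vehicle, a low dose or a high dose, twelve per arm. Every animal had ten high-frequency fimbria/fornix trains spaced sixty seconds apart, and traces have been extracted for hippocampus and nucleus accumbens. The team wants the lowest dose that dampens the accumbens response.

Plain arm averages could pick the wrong dose. Around half these rats probably had afterdischarges, which also alter much later responses, and they may be unevenly distributed.

With doses masked, I'll sort sessions by whether the first hippocampal response recovers quickly or stays elevated. Accumbens may show no such tail, so it inherits the hippocampal label. Then I'll average accumbens trains five through ten per rat and compare each dose with vehicle within a class. I'll show class counts and all-animal results alongside, because the drug could itself change class membership.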